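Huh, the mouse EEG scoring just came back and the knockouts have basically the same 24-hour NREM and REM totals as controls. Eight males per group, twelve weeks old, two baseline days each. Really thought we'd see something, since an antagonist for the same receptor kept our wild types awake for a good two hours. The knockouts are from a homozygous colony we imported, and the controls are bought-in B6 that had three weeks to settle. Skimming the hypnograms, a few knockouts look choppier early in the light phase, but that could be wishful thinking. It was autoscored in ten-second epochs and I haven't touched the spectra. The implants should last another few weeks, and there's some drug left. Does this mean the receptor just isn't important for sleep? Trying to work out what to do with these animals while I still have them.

No, the receptor could still matter. Lifelong knockouts often compensate, and daily totals can hide altered sleep structure. The other main possibility is that the antagonist acts off target.

Your best experiment is to give both genotypes drug and vehicle in a counterbalanced crossover, at the dose and time that worked before, with several days of washout. If only controls stay awake, that supports an on-target effect with compensation in the knockouts. If both do, suspect another target, and confirm that the allele is a true null.

I'd use the remaining time like this:

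- Now, analyse hourly sleep, bout lengths, brief awakenings and spectra. Rescore the early light phase blind in four-second epochs for every animal, since ten-second epochs miss short arousals.
- This week, start the crossover while the signals are good.
- After a week's recovery, record a new baseline, keep them awake for six hours from lights on by gentle handling, and record 18 hours of recovery. Rebound sleep and NREM delta power can expose defects that baseline misses.
- At the end, collect brains and tail tissue to check receptor loss and substrain.

Your groups also differ in background and rearing, which could create or mask a subtle phenotype. Start breeding for littermates now, so you can confirm anything interesting, including that choppiness.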